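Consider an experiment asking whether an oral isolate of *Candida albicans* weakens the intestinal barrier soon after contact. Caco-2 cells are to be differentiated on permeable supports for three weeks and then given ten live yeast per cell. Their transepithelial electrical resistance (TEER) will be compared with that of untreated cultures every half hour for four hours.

Resistance will rise, but this does not demonstrate a sound barrier. Live yeast, including harmless species, elevate Caco-2 TEER for about six hours, and at this dose *C. albicans* is opening junctions meanwhile. Permeability must therefore be measured with a tracer. Add Lucifer Yellow apically at 1 mg/mL and compare the gain in basal fluorescence with that of untreated cultures for at least seven hours. Because leakage trails injury, also stain parallel cultures for ZO-1 at two hours. Report gaps in that staining as early junction damage, however high the resistance.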